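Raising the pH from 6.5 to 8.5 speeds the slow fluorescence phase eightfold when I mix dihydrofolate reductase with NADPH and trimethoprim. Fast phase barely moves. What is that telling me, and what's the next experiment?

My best bet is that the fast phase is binding and the slow phase is a pH-sensitive conformational change. If you start from free enzyme, that change may precede binding: E. coli DHFR, for example, has two slowly interconverting forms, and only one binds NADPH readily. The other main candidate is rearrangement of the ternary complex.

Change the mixing order next, at both pH values. Shoot about 1 µM enzyme against 20 µM NADPH alone, then preincubate it with NADPH for ten minutes and shoot against 5 to 50 µM trimethoprim (all final concentrations). If the slow phase appears with NADPH alone and disappears after preincubation, it probably belongs to the free enzyme. If it needs trimethoprim and its rate rises to a plateau, that favors rearrangement after binding.

In that case, measure trimethoprim release with a methotrexate chase. The plateau is the sum of the forward and reverse rates, so faster could simply mean a less stable complex.

Then collect rates and amplitudes every half pH unit in MES, Tris and ethanolamine at constant ionic strength. Be careful about assigning the pKa to a residue, because trimethoprim itself titrates near 7.2. If the result is ambiguous, repeat with methotrexate, whose pKa is below 6. An unchanged profile points to the protein.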